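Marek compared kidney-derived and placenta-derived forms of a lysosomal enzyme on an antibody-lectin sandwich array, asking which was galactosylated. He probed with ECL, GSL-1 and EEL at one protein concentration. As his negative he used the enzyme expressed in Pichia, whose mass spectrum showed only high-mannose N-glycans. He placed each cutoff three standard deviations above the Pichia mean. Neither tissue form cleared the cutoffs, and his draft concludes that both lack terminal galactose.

Marek should withdraw that conclusion until he has recalculated the cutoffs from digested tissue enzyme. All three lectins can bind a yeast product with only high-mannose N-glycans, and ECL and GSL-1 can respond more strongly to it than to a galactosylated form. His cutoffs may therefore lie above true positives. Findings vary between laboratories, so he should first check whether his Pichia spots are brighter than buffer-only spots.

For ECL, he should digest each tissue form with β1-4-galactosidase. For GSL-1, he needs α-galactosidase plus α-N-acetylgalactosaminidase. PNGase F is an alternative, including for EEL, if the ligands are N-linked. He should include mock digests, verify removal independently, and repeat the array as a dilution series with capture confirmed by antibody.

Each new cutoff is the digested-well mean plus three standard deviations, provided those wells are near background. Positives must exceed it and lose signal on digestion.

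Lysosomal enzymes often carry high-mannose glycans themselves, so he should also probe with microvirin. Wherever it binds, the three lectins are ambiguous, and only galactosidase sensitivity or mass spectrometry can support galactose.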